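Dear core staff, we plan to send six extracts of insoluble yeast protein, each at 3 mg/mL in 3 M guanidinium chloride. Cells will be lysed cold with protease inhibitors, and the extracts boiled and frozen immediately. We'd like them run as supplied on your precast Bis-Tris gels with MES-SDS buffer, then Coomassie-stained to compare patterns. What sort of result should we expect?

Degradation is what people usually fear with yeast, but your inhibitors and immediate boiling should control it.

More relevant is that your solvent and our running buffer will form an insoluble product. Such a deposit can obstruct a separation without capturing all the analyte, so its appearance says little about the final result.

Expect guanidinium dodecyl sulfate in the wells, and possibly distorted lanes if we leave it there. It would be premature to discard the gel or declare the extracts unusable. On Laemmli gels, nuclear extracts at your guanidinium concentration give resolved bands without cleanup, probably because enough protein gets in early. We can't promise that for yeast, or for Bis-Tris chemistry.

We suggest a Laemmli gel first, including a known mixture with and without guanidinium in widely spaced lanes to reveal losses or shifts. Keep all six extracts at 3 M. We'll boil four volumes with one of 5× Laemmli buffer, then run at 80 V until precipitate has formed and the dye is inside the stacking gel. At that point we'll stop the current, flush the wells, replace the gel compartment's buffer and finish normally.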